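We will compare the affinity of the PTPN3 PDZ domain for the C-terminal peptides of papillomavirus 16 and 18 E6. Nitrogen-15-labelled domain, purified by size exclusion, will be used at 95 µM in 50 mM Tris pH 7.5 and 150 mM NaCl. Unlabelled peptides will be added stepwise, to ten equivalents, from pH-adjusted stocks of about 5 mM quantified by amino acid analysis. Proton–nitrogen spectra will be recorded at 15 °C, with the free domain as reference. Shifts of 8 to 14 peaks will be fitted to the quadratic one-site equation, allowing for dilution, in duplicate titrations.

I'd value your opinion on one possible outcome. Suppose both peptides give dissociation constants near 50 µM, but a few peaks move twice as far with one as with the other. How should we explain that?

In fast exchange, a peak's displacement is the fraction of domain bound multiplied by the shift difference between its free and bound states. Affinity comes from the curvature of the titration, whereas the amplitude depends on the local environment of that amide. With dissociation constants near 50 µM, ten equivalents gives roughly 94% saturation for both peptides, so unequal occupancy cannot explain a twofold difference.

Self-association at 95 µM could compete with binding, but it would need to be substantial, and nothing here suggests that for this size-exclusion-purified domain. Both titrations also start from the same free protein, so such competition would bias both constants similarly and would not selectively double a few shifts.

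The peptides do differ chemically, notably in ending with leucine for type 16 and valine for type 18. Small changes in packing, hydrogen bonding or position relative to an aromatic ring can readily double an amide's shift. The two peptides therefore bind with similar affinity, and those few peaks report local differences between the two complexes, probably near the residues where the peptides differ.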